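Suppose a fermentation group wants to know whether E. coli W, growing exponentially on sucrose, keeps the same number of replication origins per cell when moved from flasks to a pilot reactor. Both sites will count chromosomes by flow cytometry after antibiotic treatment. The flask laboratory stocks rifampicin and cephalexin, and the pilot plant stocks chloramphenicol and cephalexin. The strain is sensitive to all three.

Most people would divide the reactor mean by the flask mean. But each mean counts chromosomes at the end of a treatment. Write it as C = N × d, where N is origins per cell at sampling and d is the treatment's net effect. Then

C(reactor)/C(flask) = [N(reactor)/N(flask)] × [d(chloramphenicol)/d(rifampicin)].

The division answers the question only if the last factor is one. In strains AS19 and MG1655 it can be about 1.25, even with well-resolved peaks. Findings vary among laboratories, and W may behave differently, so the group must measure that factor itself.

Two halves of one culture share N, which therefore cancels. Halve two or three exponential cultures, giving one half rifampicin (300 µg/ml), the other chloramphenicol (200 µg/ml), and both cephalexin (36 µg/ml). After at least four hours at 37 °C, verify discrete peaks and a qPCR origin-to-terminus ratio near one, then divide the paired means.

Unless that quotient equals one within replicate variation, send rifampicin to the plant, confirm complete runout at both scales, and report both means as rifampicin counts.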